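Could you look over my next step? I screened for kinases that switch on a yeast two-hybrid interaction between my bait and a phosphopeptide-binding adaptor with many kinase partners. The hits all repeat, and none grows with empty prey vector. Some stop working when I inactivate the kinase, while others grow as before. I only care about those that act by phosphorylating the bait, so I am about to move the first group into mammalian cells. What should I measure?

Take both groups with you. A kinase that touches your adaptor and your bait can hold them together without catalysis, and that may be all a sensitive reporter needs. If it also phosphorylates the bait, the plate will never show it. Your second group is therefore still undetermined. Evidence on how often this happens is thin, so check each hit.

Transfect the bait with active kinase, dead kinase or empty vector, and confirm similar expression. Immunoprecipitate the bait and divide its phosphoprotein stain signal by its total protein signal. Then pass equivalent lysates over immobilized recombinant adaptor and calculate bound bait over input.

Keep any kinase whose active form beats both controls on both measures by more than the replicate scatter. Call the others "not detected", as one extra phosphate can be lost among many.

Use your plates, along with kinase-adaptor co-immunoprecipitation, to order the functional tests. Activity-dependent hits that do not bind the adaptor are easiest to interpret. All remain candidates until you have gone beyond overexpression.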